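Riboflavin, the yellow vitamin in culture medium, can become depleted once millimolar keto isoleucine is added, even in a bottle without cells. The mechanism is unknown, but users who overlook the loss will count it as cellular uptake.

Our microscopy users face something similar when thawed, unfixed brain sits in warm Golgi-Cox stain. The tissue digests itself, and fewer neurons appear. Though the chemistry differs, both measurements include changes that took place after the material was prepared.

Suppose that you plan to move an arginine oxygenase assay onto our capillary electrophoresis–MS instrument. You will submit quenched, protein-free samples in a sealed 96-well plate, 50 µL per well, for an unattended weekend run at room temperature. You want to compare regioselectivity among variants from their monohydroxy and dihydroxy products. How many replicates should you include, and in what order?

Your plate is another waiting mixture, with dihydroxyarginine at risk in place of the vitamin or the neurons. Its loss also adds to your other signals, because it can revert to monohydroxyarginine without enzyme. Late wells may therefore look less selective. Extra replicates would lengthen the queue, and randomizing would only spread the bias.

Please book a stability pilot first, as the loss over a weekend is uncertain. We will read one fresh supernatant with an internal standard, then reread it after hours, a day, three days and a week, tracking each isomer. Any that gains while dihydroxyarginine fades has a nonenzymatic source. Divide your replicates into freshly prepared batches small enough to finish before that gain becomes measurable, with matched delays across variants.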